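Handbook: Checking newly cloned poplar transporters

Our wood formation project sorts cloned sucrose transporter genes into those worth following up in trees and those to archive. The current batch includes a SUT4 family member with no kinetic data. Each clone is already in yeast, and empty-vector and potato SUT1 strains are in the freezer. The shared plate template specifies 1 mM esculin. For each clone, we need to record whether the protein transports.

Settle the esculin concentration before scoring any clone. Transport follows v/Vmax = S/(Km + S), where S is substrate concentration. A protein with an illustrative Km of 8 mM runs at only 11% of capacity at 1 mM. If its capacity is also small, it will look just like the empty vector while high-affinity SUT1 performs well.

1. Begin at 8 mM esculin, and run 1, 2 and 4 mM alongside for uncharacterized clones. Even a known sucrose Km only roughly predicts esculin affinity. Make sure everything stays dissolved.
2. Pair every concentration with empty-vector cells, since background can climb too. Adopt a concentration that separates the strains reproducibly.
3. Use 25 mM citrate or phosphate at pH 5, and optimize pH once you have a signal. The stronger acidity that suits potato SUT1 may weaken SUT4 uptake.
4. Resuspend each pellet in 200 µL of esculin solution and shake at 30 °C for 60 minutes. Keep calcium low, because 50 mM calcium chloride is strongly inhibitory.
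5. Spin at 1,300 × g for five minutes and wash twice with 200 µL of buffer to remove free dye.
6. Read at 367 nm excitation and 454 nm emission. Divide by OD600 to correct for cell density, and compare with the paired empty vector.
7. Repeat with 20 mM sucrose present during uptake, using glucose and sorbitol as separate controls. A clearly larger drop with sucrose supports specific transport. Expect only partial inhibition from this modest excess.

The 8 mM starting point rests on limited work with potato SUT4, and other labs report mixed outcomes, so let your own series decide. Extra esculin is unlikely to rescue a protein that misses the plasma membrane or rejects the dye. Test radiolabelled sucrose before archiving a clone as inactive.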